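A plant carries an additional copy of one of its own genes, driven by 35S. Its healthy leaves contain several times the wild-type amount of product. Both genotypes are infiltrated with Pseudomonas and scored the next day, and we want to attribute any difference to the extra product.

Let T be transgene output and N native output, assumed equal across genotypes. Overexpression is then (T + N)/N, or 1 + T/N.

Infection can raise N, pushing the transcript ratio towards one. Meanwhile T may fall, stay put or rise within a day. Laboratories differ inexplicably, so test your construct.

With both terms free to move, the healthy ratio may be too high or too low. Hence, whenever you score the phenotype, measure total transcript and protein in the infiltrated leaves against infection-stable references, and divide infected transgenic by infected wild type.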